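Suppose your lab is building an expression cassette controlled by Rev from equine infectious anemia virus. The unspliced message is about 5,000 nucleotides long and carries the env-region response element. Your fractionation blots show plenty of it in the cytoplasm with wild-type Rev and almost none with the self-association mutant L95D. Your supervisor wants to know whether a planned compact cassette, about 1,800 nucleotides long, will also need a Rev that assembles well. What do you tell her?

Tell her that those blots cannot decide it. L95D disrupts nuclear localization along with multimerization, so it fails even on RNAs that tolerate poor assembly.

You need a mutant that gets to the RNA. Fuse an SV40 nuclear localization signal to the C-terminus of full-length L95D. Assembly stays severely impaired while localization partly recovers, which means a modest export loss will be ambiguous. Alternatively, use E109K, which localizes normally but keeps enough self-association to hide some dependence. Confirm location by immunofluorescence and the assembly defect by co-immunoprecipitation.

Now, can you test the big cassette and apply the answer to the small one? You cannot, because dependence tends to rise with length, and no cutoff holds universally. Build the compact version and test both beside a short Rev-dependent control. Titrate mutant and wild type, include cells without Rev, and measure cytoplasmic, nuclear and total RNA. If the compact message suffers clearly more than the control, plan on needing good assembly. If everything fails, suspect the mutant before you redesign anything.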